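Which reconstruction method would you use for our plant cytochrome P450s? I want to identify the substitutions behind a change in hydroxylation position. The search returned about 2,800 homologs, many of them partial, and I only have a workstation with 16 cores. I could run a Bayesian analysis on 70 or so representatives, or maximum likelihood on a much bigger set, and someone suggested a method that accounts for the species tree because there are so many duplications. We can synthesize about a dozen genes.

I would use maximum likelihood on every usable sequence in your subfamily. Dense sampling around the functional change generally helps more than Bayesian integration over trees. With 70 representatives, later independent gains of a residue could look like one change on your branch, and that residue could still pass your mutagenesis test.

Set aside fragments below about 80% of full length, make a quick FastTree tree, and extract your subfamily with its nearest outgroups. Add back reliable partial sequences that fill sampling gaps. Thin near-duplicates while keeping every characterized enzyme, the lineages branching near the switch, and each descendant clade's early-branching members. Align with MAFFT L-INS-i, inspect the substrate recognition regions, and run IQ-TREE with model selection and 1,000 ultrafast bootstraps, followed by ancestral reconstruction. Expect hours to a day or two on your workstation for several hundred sequences, longer for more. Infer gaps separately so that the ancestors don't accumulate spurious insertions.

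Species-tree reconciliation with GeneRax is worthwhile if the duplications around your branch are poorly supported and you have reasonably complete genomes, because missing genes look like losses. Run it on the subfamily and reconstruct on the resulting tree. Keep Bayesian analysis as a cross-check if that region stays unresolved.

Before ordering, count each candidate substitution's origins and check that its placement stabilizes across increasingly large subsamples. Order six genes first: four ancestors spanning the switch, plus alternative versions of the likeliest flanking pair carrying the runner-up residues at ambiguous sites. Save the rest for neighboring nodes or grouped active-site swaps, and make single changes by mutagenesis. Give every construct the same proven N-terminal anchor and reductase partner, since the anchor reconstructs poorly and strongly affects expression.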